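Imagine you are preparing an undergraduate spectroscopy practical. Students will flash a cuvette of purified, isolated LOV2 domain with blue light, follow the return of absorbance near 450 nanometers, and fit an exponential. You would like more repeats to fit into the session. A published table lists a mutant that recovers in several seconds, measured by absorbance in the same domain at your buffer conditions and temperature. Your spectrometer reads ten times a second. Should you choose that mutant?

Yes, and think about why the table serves you here. Trouble comes when we borrow such mutations to retune an enzyme. Put fast or slow mutations into the LOV2–Cre fusion LiCre in yeast, and you often get substantial recombination in darkness. Even T418S, which still switches, changes inferred enzyme shutoff far less than it changes isolated LOV2 recovery, a quantity from another assay. Reports vary from lab to lab, so with an enzyme you would check several variants beside the parent in light and dark, reject the leaky and unresponsive ones, and compare the rest across pulse schedules.

Now, what is in our cuvette? It holds the domain alone. There is no attached enzyme to act prematurely, and the students are measuring the very quantity that the table lists, by the same technique and under matching conditions. Ten readings a second will easily resolve a recovery lasting several seconds.

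So pick the mutant from the published rates, have the students record until the absorbance levels off, and let them fit their exponentials.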